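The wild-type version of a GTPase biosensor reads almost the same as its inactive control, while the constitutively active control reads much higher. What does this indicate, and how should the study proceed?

Most likely, the wild-type sensor is largely GDP-bound in resting cells, which is normal for many GTPases. The high active control shows that the sensor can report the on state, leaving plenty of room to detect activation. If you read trypsinized cells, also measure attached cells with both controls, since trypsinizing can itself switch a wild-type sensor off. This happens with TC10, though other sensors may be unaffected. The next step is to show that the wild type can be switched on.

1. Coexpress a known GEF, ideally a constitutively active fragment. Titrate it against a fixed amount of sensor, keeping total DNA constant with empty vector. A rise toward the active control, absent with a catalytically dead GEF, confirms low basal activity.
2. If the response is weak, check GEF expression and image the sensor. Poor membrane targeting can separate it from its GEFs, so confirm that any lipid modification site is intact. For Rho-family sensors, reduce any coexpressed GDI, which holds the wild type off while some active mutants escape it.
3. If there is still no response, sequence the construct and blot for full-length protein. An effector pulldown of the endogenous GTPase will show whether the GEF is working.

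Once the sensor responds, move to a physiological stimulus and a time course, using imaging if activation may be local, since population averages can hide it. To study GAPs or inhibitors, first raise the baseline, because there is currently almost no signal to lose. Use attached cells if they read higher, or add a submaximal dose of GEF.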